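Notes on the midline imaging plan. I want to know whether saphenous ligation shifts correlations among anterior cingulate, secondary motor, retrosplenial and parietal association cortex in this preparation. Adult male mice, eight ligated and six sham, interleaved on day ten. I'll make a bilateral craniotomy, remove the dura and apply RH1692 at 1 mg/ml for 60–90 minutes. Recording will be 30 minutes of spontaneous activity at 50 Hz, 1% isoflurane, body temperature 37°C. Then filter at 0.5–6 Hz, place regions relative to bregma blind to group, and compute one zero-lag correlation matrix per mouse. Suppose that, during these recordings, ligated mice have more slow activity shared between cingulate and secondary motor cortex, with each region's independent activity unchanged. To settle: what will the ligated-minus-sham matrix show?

Your correlations are covariance divided by the product of two standard deviations, so it helps to follow both. As a rough illustration, give every region a variance of 1 and every pair a covariance of 0.5. Adding 0.5 of new shared variance to cingulate and secondary motor cortex raises their correlation from 0.50 to 1/1.5, or 0.67. Their covariances with the posterior regions stay the same, so those correlations slip to about 0.41.

Isoflurane does shape slow activity, and deeper anaesthesia in one group could mimic greater coupling. However, both groups get 1%, interleaved and at the same temperature, and a depth difference would tend to shift much of the matrix together. Your supposition also concerns activity during these very recordings. Anaesthesia limits extrapolation to awake mice, but it doesn't remove the difference.

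The recording could also lose the signal through filtering or fading. Anaesthetic slow waves, at roughly 0.5–2 Hz, fall largely within your band, and conduction lags of 10–20 ms are trivial against cycles of 500–2,000 ms. The heartbeat, at roughly 8–10 Hz, lies above the band, and RH1692 picks up relatively little haemoglobin artefact. Bleaching takes minutes, so its drift is filtered out, and any loss of signal relative to noise should affect both groups similarly. Thirty minutes still gives you roughly a thousand or more slow cycles per mouse.

Expect a positive cingulate–secondary motor entry in the ligated-minus-sham matrix, about +0.17 in my illustration, although the real size depends on how much shared activity is added. Retrosplenial–parietal should stay near zero. Provided the extra activity is unrelated to the posterior regions, entries linking them to the frontal pair should be near zero or modestly negative. Those dips would reflect greater frontal variance, so check the covariances before interpreting them as weakened connections.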